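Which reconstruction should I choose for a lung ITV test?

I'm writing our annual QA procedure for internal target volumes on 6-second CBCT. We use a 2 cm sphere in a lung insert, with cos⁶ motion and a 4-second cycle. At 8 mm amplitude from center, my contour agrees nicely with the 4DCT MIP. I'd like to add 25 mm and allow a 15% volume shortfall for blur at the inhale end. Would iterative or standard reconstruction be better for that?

**Best answer**

Neither is likely to pass. Expect to lose roughly 70% of the volume.

Your sphere's volume is V = πd³/6 = 4.2 cc. With A = 2.5 cm, the MIP should approach V + πd²A/2, or 20 cc. The fast scan will probably yield only 1.2V, about 5 cc. Away from exhale, the sphere is seen from so few gantry angles that it leaves only weak streaks, and switching algorithms won't supply the missing views.

Your 8 mm result gives no warning because there is a cliff. Agreement holds to about 10 mm, then the contour sits near 5 cc from 15 mm upward. That boundary comes from one scanner model, so locate yours by stepping through 10–15 mm. Leave metal artifact reduction off, since it can move the cliff earlier.

Contour everything at −600 HU, tidy it in the same lung window, and fuse on the phantom's fixed body. Dice around 0.5 or lower points to collapse. For a large-motion envelope test, use 20 mm with a 60-second scan, which should land within about 1 cc of the MIP.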